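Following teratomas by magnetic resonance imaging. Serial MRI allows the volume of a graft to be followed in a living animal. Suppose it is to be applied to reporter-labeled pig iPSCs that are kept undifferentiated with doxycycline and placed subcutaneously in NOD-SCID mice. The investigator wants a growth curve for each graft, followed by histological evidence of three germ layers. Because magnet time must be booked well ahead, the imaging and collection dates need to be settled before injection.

Widely spaced scans over months without doxycycline suit lines that remain pluripotent with their transgenes off. Tumors from dependent pig cells, however, can contract after withdrawal, even when induced for seven weeks. Contraction can begin in roughly three days and halve a tumor in a week. Support for this is anecdotal and confined to one incompletely reprogrammed line, so the procedure includes a check.

1. Inject 1.5 million cells per mouse, allowing for tumors in only about half the animals.
2. Supply 2 mg/mL doxycycline in the drinking water for about seven weeks. This schedule works, though it has not been shown to beat others.
3. Take baseline images, then divide tumor-bearing mice between continued doxycycline and plain water.
4. Measure both groups daily. This is the essential step, so use calipers throughout if daily anesthesia for MRI is impractical.
5. Collect contracting tumors within about a week of withdrawal, along with treated tumors for comparison.
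6. Stain for βIII-tubulin, smooth muscle actin and SOX17 in reporter-positive tissue. Seek matching histology, because βIII-tubulin alone is weak evidence of ectoderm.

For a line that contracts, the first refinement to try is timing by size, although its advantage is unproven. Withdraw as each tumor nears 10 mm and collect a week later, or earlier if it halves or reaches 5 mm.

Why should an established tumor contract at all? The cause is not known. The cells need their reprogramming transgenes in culture and may go on needing them after engraftment. It is also possible that only undifferentiated cells are lost, leaving the useful tissue intact, which is one reason to stain both groups.

Let that comparison set the routine. Omit withdrawal if all three donor lineages form on doxycycline, and allow longer maturation if size is maintained without it. If tumors contract only off the drug, harvest within the week.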